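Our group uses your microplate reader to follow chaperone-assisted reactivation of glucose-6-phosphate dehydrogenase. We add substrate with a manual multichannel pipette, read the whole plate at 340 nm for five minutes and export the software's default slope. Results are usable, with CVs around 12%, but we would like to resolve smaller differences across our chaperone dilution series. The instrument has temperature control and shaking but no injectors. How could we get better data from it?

The biggest gain will probably come from controlling timing and choosing your own fitting window, since the default slope can include a lag and substrate depletion.

1. Refit each existing raw trace over its steepest linear 60 to 120 seconds. If the CV falls, analysis was part of the problem.
2. Start and read only one or two columns at a time. Shake for five seconds, then read every 5 to 10 seconds.
3. Equilibrate the plate, reagents and reader at one temperature, such as 25 °C, because rates change several percent per degree.
4. Add a large volume to a small one, such as 180 µL of assay mix to 20 µL of sample. Reverse pipette to avoid bubbles, and aim for 0.01 to 0.1 absorbance units per minute.
5. Match refolding times by staggering the starts, since reactivation continues while samples wait.
6. Scatter triplicates across columns, avoid edge wells, and include native and unassisted controls in each run. Keep chaperone storage buffer constant across the series.
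7. If your chaperone is ATP-independent, try a 30 minute read at its highest concentration. Your enzyme's subunits must assemble to be active, and rebinding to chaperone may delay this, so early slopes could undercount recovery. If the trace steepens, read the series until slopes stop rising and report lags separately. Late slopes may include new folding unless the lag is much shorter than refolding itself.

Test the procedure with native enzyme alone, where a CV near 5% is a reasonable target. If that is tight but refolded samples still scatter, standardise mixing during dilution from denaturant and add independent refolding reactions rather than more assay wells.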